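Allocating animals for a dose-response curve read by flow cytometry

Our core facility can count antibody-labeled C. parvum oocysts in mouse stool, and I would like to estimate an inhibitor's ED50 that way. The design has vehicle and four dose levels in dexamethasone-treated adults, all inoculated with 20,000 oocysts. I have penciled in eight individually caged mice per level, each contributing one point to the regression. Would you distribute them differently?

I would change the housing first. Your curve depends on strong shedding in the vehicle arm, and isolation can cut output severalfold to tens of times. Roughly four in ten lone mice may never shed detectably, while almost all mice in fours should. Zeros would then appear at every dose and blur the ED50. A cytometer cannot repair this, because the infection itself is weaker.

Keep the animals in fours and randomize several whole cages to each dose, blocking by shipment. Mark every mouse and sample it repeatedly, using about ten minutes in a clean beaker.

Multiply the sample size for independent animals by 1 + 3ρ, trying several values of the within-cage correlation ρ. Forty mice give only two cages per level, so you will probably need more cages or fewer levels. Fit log(mean count + 1) for each mouse with a random cage effect, retaining nonshedders.

Evidence on housing is limited and does not cover drug responses. Run a vehicle-only pilot to confirm that counts sit well above your instrument's background.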